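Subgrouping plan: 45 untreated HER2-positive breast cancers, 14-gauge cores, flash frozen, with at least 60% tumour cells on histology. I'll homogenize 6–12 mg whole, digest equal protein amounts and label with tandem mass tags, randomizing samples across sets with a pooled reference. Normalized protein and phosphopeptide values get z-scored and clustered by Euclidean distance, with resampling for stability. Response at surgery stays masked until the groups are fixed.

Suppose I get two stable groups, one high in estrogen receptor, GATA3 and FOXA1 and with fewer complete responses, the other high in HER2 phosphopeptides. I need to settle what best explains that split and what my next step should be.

Since we homogenize whole cores, let's ask whether tissue composition could draw this split. Normal ducts express estrogen receptor, GATA3 and FOXA1, and they would dilute HER2 signal. But with at least 60% tumour cells, and much of the remainder usually stroma and immune cells, we are unlikely to have enough normal epithelium to create a whole group. Stromal dilution would lower the luminal markers and HER2 together.

Could handling explain the phosphopeptides? We would need freezing delays that differed systematically between groups. Flash-frozen cores leave little room for that, and phosphate loss would not raise three luminal proteins. Randomization and the pooled reference likewise make labelling sets an unlikely cause.

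So our best explanation is the recognized biological division between luminal, estrogen receptor-driven tumours and HER2-enriched tumours with stronger HER2 signalling. Fewer complete responses in the luminal group fits, and masking means that outcome did not shape the clusters. Next, we should compare the fixed groups with clinical estrogen receptor staining, ERBB2 copy number and PAM50 subtype, then test a locked classifier in an independent cohort, asking whether it predicts response beyond estrogen receptor status and HER2 level.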